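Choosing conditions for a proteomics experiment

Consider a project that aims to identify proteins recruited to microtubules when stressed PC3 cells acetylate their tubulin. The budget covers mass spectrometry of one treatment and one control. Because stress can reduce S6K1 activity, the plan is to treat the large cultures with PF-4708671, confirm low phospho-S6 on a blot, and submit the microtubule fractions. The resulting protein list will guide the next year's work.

The list can describe stress only if the treatment reproduces stress, and low phospho-S6 cannot show that. Sulforaphane suppresses phospho-S6 in mouse embryonic fibroblasts while decreasing S6K1 Thr389 phosphorylation and increasing tubulin acetylation. PF-4708671 also suppresses phospho-S6 in unstressed PC3 cells, but there Thr389 phosphorylation increases and acetylation decreases. The proposed samples would pass their quality check while losing the very modification the project is meant to study.

Settle the treatment on a small scale, trying the intended stressor first. If the inhibitor is still a candidate, run it alongside, with 10 µM for 3 hours as an adjustable starting condition. Give each treatment a matched control, then blot for phospho-S6, acetylated tubulin and total tubulin. This also checks whether the chosen stress raises acetylation in PC3 cells, which the fibroblast response cannot guarantee.

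When phospho-S6 falls under both treatments and acetylation diverges, reject the substitution. Commit the mass spectrometry budget to a stress condition whose acetylation response has been confirmed on the blot.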